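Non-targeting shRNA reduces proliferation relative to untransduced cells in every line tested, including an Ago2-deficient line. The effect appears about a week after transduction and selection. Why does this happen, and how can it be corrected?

The likeliest cause is the burden of transduction and selection, which untransduced cells never experience. The Ago2 result argues against slicing, but does not clear the hairpin, because other Argonautes also mediate off-target repression. Expressed hairpins can stay active even where Ago2 loss stops a transfected siRNA. This may not hold in every line, so before relying on that result, check whether known seed-toxic shRNAs in the same vector lose their effect there.

1. The viral dose or selection may be too harsh. High copy number, marker expression and antibiotic exposure can all slow growth. Use an MOI of about 0.3 and the lowest antibiotic concentration that kills untransduced cells, often 0.5 to 2 µg/mL puromycin for two to three days. Allow three to four days without drug, then replate at equal density.

2. The control may have a toxic seed. Non-targeting sequences can still repress growth genes through partial matches, and some widely used controls are toxic across lines. Try two or three controls with different seeds, such as hairpins against luciferase or LacZ.

3. Hairpin expression may be too high. Strong U6 transcription can compete with endogenous miRNAs for Exportin-5 and Argonautes. Use single-copy integration or a Pol II-driven miR-E design.

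4. The vector or preparation may be provoking a stress response. Check IFIT1 and ISG15 by qPCR, and test the producer cells for mycoplasma, since a contaminated stock would affect every line. Remake the virus if contaminated, or change the hairpin design if interferon genes stay elevated.

To separate these, transduce one line with a hairpin-free vector, your current control and two new controls at MOIs of about 0.3 and 3. Follow cell counts for two weeks. If the hairpin-free vector also slows growth, suspect delivery or selection. If only your current control does, replace it. If all hairpins do, especially at high dose, suspect saturation. With a fluorescent marker, you can also track the positive fraction in unselected cultures, where a decline points away from the antibiotic.

A small residual cost is acceptable if you compare targeting hairpins with controls at matched MOI. If it remains large, switch to inducible miR-E or CRISPRi.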